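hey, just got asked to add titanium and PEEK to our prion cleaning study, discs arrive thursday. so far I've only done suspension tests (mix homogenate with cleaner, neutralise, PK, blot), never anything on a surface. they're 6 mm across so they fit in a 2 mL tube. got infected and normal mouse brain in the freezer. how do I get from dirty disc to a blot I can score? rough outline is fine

The simplest route is to dry homogenate on the disc, clean it, then digest and elute in one tube, so you keep whatever PK releases.

Wash and dry the new discs, spot 10 µL of 10% homogenate on one face, and dry overnight in the cabinet. Treat with 1 mL of cleaner at your usual time and temperature, neutralise, rinse three times in water and move to a fresh screw-cap tube, since the old walls can carry PrP.

Cover with about 100 µL of lysis buffer and digest under your usual conditions, or 50 µg/mL PK for an hour at 37 °C with shaking. Stop with 2 mM Pefabloc, add concentrated sample buffer and heat for ten minutes at 95–100 °C with the disc inside. Load equal volumes.

For each material, run triplicates of uncleaned, water-only and cleaned discs, plus normal brain discs with and without PK. Score the bands against threefold dilutions of that material's uncleaned extract, because recovery may differ between titanium and PEEK. Look at 25–35 kDa as well as the usual 19–30, since resistant PrP digested on steel can stay unshifted. Your materials may not do this, but count such bands if PK clears a good signal from the normal brain discs. A blank means below detection, not proven noninfectious.

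On Thursday, start with just uncleaned, water-only and normal brain discs alongside the same dose of liquid homogenate. If the infected discs are faint, methanol precipitate the whole extract and load it all. Watch the drops on PEEK, where they bead and can roll off.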